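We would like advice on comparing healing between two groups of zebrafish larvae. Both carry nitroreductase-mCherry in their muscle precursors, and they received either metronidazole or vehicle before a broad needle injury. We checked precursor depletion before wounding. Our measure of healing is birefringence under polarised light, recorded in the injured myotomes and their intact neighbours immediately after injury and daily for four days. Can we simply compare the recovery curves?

Yes, you can. Trouble arises when repair is scored with the ablated cells' own fluorophore, because wounded fibres can briefly turn red without fusion, probably by taking up released mCherry. You measure birefringence, which depends on ordered myofibrils and is unaffected by that label, so there are no fibres to exclude.

Keep larval orientation and illumination consistent, and divide the wound signal by that of the intact neighbours. Check that the initial damage is similar between groups, then compare the curves with each larva as a replicate.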